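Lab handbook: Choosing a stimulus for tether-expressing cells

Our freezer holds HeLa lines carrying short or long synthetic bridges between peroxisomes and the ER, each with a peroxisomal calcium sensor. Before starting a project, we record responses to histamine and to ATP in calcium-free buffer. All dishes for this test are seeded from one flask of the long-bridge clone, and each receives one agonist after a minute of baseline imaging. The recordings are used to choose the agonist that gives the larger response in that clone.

Most people would simply compare the average rises, and here that is correct. ACBD5 depletion and localization matching become necessary when comparing linkers, which can alter targeting and peroxisome position while native contacts conceal functional differences. These dishes all carry one bridge in one clone.

1. Assign agonists randomly, so that imaging order favors neither.
2. Record baseline, peak and their difference, because resting ratios vary.
3. Repeat on separate days and compare paired daily means, because cells sharing a dish are not independent.
4. Choose the agonist with the reliably larger rise, since only the stimulus differs.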